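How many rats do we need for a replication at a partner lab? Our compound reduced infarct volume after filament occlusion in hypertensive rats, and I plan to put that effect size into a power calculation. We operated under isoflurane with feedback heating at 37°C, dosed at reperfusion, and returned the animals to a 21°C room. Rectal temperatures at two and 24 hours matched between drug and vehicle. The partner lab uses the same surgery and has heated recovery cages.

Hold off on using that effect size, because it probably came from cold rats. After isoflurane, temperature regulation lags behind waking. At 21°C, even vehicle animals can bottom out near 34.5°C at about 45 minutes, long before your first check. Stroke fever cannot be relied on to prevent this, as warmed rats of that strain often reach only 37–38°C.

Cooling protects the brain and may strengthen a drug's action even when the groups match, so your partner could see a smaller benefit. That synergy is unproven, and the dip is inferred from rats without stroke, so check directly.

Log pilot shams and stroke rats every five minutes with implants for 24 hours, recording cage-side air temperature. Then run drug and vehicle with cages half on 37°C mats for about six hours, longer if needed. Check individual minima, their timing and time below 36°C.

Use the infarct standard deviation s from verified normothermic animals and the smallest worthwhile difference d. For 80% power at two-sided 5% significance, you need about 16s²/d² per group, plus expected losses.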